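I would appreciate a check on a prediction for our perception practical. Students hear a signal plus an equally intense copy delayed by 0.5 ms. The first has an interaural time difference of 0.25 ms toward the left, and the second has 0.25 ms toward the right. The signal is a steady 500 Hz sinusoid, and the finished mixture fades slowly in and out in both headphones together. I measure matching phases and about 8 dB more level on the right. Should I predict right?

Yes, predict right. Reading the side from long-term phase and one region's level goes wrong with overlapping broadband noises. There, level differences can alternate across frequency and lose their pull, while fluctuations within each cochlear band supply repeated rises whose timing favors the earlier sound.

Your signal is a steady sinusoid. It has one level difference, no other bands to contradict it, and no ongoing envelope fluctuations. The shared fade also gives neither component a head start. The ordinary phase and level analysis therefore describes the available cues.

You can verify your measurement by adding the sinusoids. The copies are 0.75 ms apart on the left, giving a gain of 2|cos(π × 500 × 0.00075)|, or about 0.77. They are 0.25 ms apart on the right, giving about 1.85. The ratio corresponds to 7.7 dB, and the two sums have the same phase.

Check that the headphones are balanced, swap sides on half the trials, and run the practical as planned. Students should generally hear the tone toward the stronger ear.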